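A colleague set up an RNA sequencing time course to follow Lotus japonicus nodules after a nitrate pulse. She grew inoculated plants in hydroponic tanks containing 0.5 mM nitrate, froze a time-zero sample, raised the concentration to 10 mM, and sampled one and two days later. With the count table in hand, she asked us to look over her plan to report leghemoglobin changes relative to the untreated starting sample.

Her starting sample had already been exposed to nitrate. Even two days at 0.5 mM can remove around half of a leghemoglobin transcript, although plants nodulate well at that concentration. Deeper sequencing cannot recover a decline that happened before sampling. If the tank solution removes a fraction f, the fold repression she sees equals the true value multiplied by (1 − f). Losing half therefore hides one whole log₂ unit.

To capture the full response, she should fill the tanks with nitrogen-free solution from inoculation. At about four weeks, she should assign replicate tanks to no addition, 0.5 mM KNO₃, 10 mM KNO₃ or 10 mM KCl. Every time point needs its own nitrate-free harvest as the reference level, since nodule age also changes expression. She should count Lb1 and Lb2 using reads that distinguish them, as their coding regions are almost identical.

Her existing libraries describe a shift from low to high nitrate and should be labeled accordingly. She cannot safely rescale them, because the effect of prolonged 0.5 mM is uncertain. Extra tanks held there throughout would measure it.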